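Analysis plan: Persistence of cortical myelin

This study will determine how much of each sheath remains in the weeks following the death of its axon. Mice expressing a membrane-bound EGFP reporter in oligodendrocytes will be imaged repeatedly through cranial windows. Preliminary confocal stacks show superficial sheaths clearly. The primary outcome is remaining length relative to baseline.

Acquisition. All sessions will use two-photon excitation at 920 nm, with 1.5 µm z-steps. Degenerating sheaths can consist of bright sections connected by weakly fluorescent membrane that confocal fails to register, even where healthy sheaths are clear. Subtracting those apparent gaps would probably overestimate loss. Power, averaging, and threshold will therefore be established on pilot sheaths after axon death.

Measurement. Analysts will select sheaths approximately parallel to the pia, register baseline traces using nearby structures, and trace projections of about eight slices. Suspected interruptions will be reviewed in individual slices at increased contrast. Dim connections will count as sheath. Only end shortening and, by convention, signal-free gaps over about 1.5 µm will be deducted. Percent remaining will equal 100 × current length / baseline length.

Validation. The expected bias rests on qualitative observations, and two-photon detection may itself be incomplete. A subset of degenerating and healthy sheaths will be recorded in both modes within one session. Any confocal deficit specific to degenerating sheaths will serve as the bias estimate.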